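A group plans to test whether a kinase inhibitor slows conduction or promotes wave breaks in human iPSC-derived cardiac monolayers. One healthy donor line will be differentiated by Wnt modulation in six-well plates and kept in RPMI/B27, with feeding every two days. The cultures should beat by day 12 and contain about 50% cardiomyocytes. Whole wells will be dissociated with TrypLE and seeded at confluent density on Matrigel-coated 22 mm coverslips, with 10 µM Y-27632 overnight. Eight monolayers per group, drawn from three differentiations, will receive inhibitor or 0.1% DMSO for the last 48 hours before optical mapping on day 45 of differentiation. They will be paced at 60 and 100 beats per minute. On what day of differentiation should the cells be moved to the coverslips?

The tempting choice is around day 38, leaving a week to recover before mapping. But the transfer breaks every electrical junction, and your measurement depends on how evenly the cells rebuild them, so their age at dissociation matters.

By day 38, cultures that began half non-myocyte will have spent weeks depositing collagen, which TrypLE digests poorly. Longer digestion and harder pipetting could kill myocytes preferentially and leave clumps, and older survivors may attach and reconnect less readily. With only about 50% cardiomyocytes, you have little margin before conducting paths become patchy. That could cause slow conduction and wave breaks in the controls, obscuring the drug effect. Overnight Y-27632 helps survival but cannot ensure coupling.

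Could an early transfer be worse? Shortly after beating starts, the cells are already committed and still separate fairly easily. They will be the same age at mapping, and any acute effects of trypsin-like digestion or ROCK inhibition will be long gone when dosing starts on day 43. The DMSO is dilute and controlled for, provided the inhibitor group receives it too.

The stronger objections are non-myocyte overgrowth and peeling during a month on glass. Confluent seeding and serum-free medium should restrain overgrowth, and waiting would not avoid it, since those cells also grow in the original wells and you transfer everything. Peeling remains a risk, but it is easier to recognize than poor coupling.

I would move the cells on day 15 and let them mature on the coverslips until day 45. I expect more uniform sheets that follow both pacing rates more reliably than late-plated ones. I am moderately confident in transferring early, though a day or two either way should matter little. Seed spare coverslips from each differentiation, and randomize only intact, synchronously beating sheets before dosing.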